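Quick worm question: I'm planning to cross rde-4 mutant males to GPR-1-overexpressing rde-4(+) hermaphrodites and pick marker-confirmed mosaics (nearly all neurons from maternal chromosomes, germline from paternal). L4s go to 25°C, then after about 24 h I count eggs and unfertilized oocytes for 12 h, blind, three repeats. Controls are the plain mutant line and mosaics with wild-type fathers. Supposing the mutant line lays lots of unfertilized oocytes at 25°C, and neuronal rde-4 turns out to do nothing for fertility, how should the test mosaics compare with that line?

Your mosaics come from rde-4(+) mothers, whereas the plain mutant line has no maternal supply. Their germlines are genetically mutant but start out in wild-type egg cytoplasm, so I'd ask whether leftover RDE-4 could improve fertility and pass for a neuronal effect.

For that to happen, enough RNA or protein would have to last until sperm are made in late L4, roughly two days after fertilization. By then, one small germline founder cell has produced hundreds of cells, with a large increase in volume and ongoing turnover, and none can make new functional rde-4 transcript. Maternal RDE-4 can support RNAi earlier in life, but very little should reach the spermatocytes. Inherited small RNAs can outlast the protein, although the sperm small RNAs most likely to matter here are made afresh during spermatogenesis. Substantial maternal rescue is therefore unlikely.

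If neuronal rde-4 does nothing for fertility, the test mosaics should look about like the mutant line, laying many unfertilized oocytes and correspondingly few eggs at 25°C. Their germline carries only the paternal mutant allele, as does the somatic gonad, which also descends from P1, and their wild-type neurons would give them no help. The mosaics with wild-type fathers should lay mostly fertilized eggs, which would show that neither GPR-1 overexpression nor being a mosaic causes the defect.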